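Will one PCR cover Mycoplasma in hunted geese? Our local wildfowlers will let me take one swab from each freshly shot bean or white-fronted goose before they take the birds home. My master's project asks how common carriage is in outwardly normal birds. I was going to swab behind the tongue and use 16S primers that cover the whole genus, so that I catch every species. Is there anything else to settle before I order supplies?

Goose mycoplasmas live chiefly in the cloaca and reproductive tract, and that includes healthy wild birds. Broad primers cannot make up for swabbing elsewhere, so your plan could miss roughly nine in ten detectable carriers.

Spend your swab on the cloaca instead. Insert a sterile synthetic one 1–2 cm, rotate it against the wall, and run your genus PCR with an inhibition control. The evidence is limited, so trust the direction more than the size. If the hunters agree, sample both ends of several carcasses to check.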